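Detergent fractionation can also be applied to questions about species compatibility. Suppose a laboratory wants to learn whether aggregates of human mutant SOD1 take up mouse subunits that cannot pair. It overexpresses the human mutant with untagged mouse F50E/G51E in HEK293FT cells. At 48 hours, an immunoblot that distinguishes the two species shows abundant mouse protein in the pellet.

The customary analysis scores pelleted partner as recruited, overlooking what would sediment anyway. Both mouse and human F50E/G51E reach roughly A4V-like insolubility on their own in these conditions. Microscopy is no substitute for checking, as the human monomer looks soluble when fluorescently tagged.

Fractionate cells expressing just the untagged mouse monomer, holding expression, duration and detergent constant. Compare its pellet-to-supernatant ratio with those of wild-type and A4V standards. Unless it falls near wild type, appearance in the pellet cannot demonstrate recruitment across species.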